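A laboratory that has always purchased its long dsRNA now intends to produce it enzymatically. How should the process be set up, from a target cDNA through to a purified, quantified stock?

The simplest setup for small batches is to amplify the target with T7 promoters on both ends, transcribe it with a high-yield kit, then anneal and purify the product. This takes about two days.

Choose 300 to 600 bp of the cDNA, checking that it shares no stretches of about 19 bases or more with unintended transcripts. Prepare a second, non-overlapping fragment to confirm specificity and an unrelated control such as GFP. Add the T7 promoter to the 5′ end of both primers, with a few extra bases upstream. Amplify, confirm a single band, purify and sequence it. A cloned, verified copy makes a consistent source for later batches.

Use 0.5 to 1 µg of template per 20 µL reaction, assembled at room temperature because spermidine can precipitate cold DNA. Incubate at 37°C for four hours to overnight, expecting tens of micrograms, and scale the volume from a pilot. Heat to 75°C for five minutes, cool slowly and treat with DNase. If yield is poor or the strands are unbalanced, transcribe them from separate single-promoter templates and anneal equal amounts.

Inward-facing promoters can cost severalfold in yield, probably because the polymerases collide. For targets needed repeatedly in milligrams, clone two copies as direct repeats, with outward-facing promoters about 225 bp apart between them and three terminators at each outer end. Linearise in the backbone, and add RNase T1 at the DNase step to trim the single-stranded tails.

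Precipitate with lithium chloride at about 2.5 M, chill for at least 30 minutes, spin hard and wash twice with 70% ethanol. Dissolve in nuclease-free water or dilute Tris without overdrying the pellet. For small or sensitive preparations, a dsRNA kit with single-strand nuclease digestion and column cleanup gives cleaner material.

Measure A260 using about 45 µg/mL per unit, looking for an A260/A280 near 2. A native agarose gel should show one dominant band close to the expected size. Compare its intensity with a known amount of purchased dsRNA, since residual nucleotides inflate absorbance. Store aliquots at 1 to 5 µg/µL at −20°C, or −80°C for the long term.

Before the purchased stock runs out, test both at equal doses in the usual assay. For regular batches of tens of milligrams, bulk polymerase and NTPs become more economical than kits.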